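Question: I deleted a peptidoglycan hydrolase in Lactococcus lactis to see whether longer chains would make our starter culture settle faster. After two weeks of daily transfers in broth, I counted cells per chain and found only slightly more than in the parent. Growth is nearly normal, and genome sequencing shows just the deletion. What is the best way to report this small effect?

Best answer: First measure independent isolates frozen straight after construction, rebuilding the deletion if you have none. Transfer them and the parent as often as your current culture, then compare early and late stocks together for growth and chain lengths, especially the longest chains. A separation mutant can lose much of its defect in about five passages with no suppressor visible by sequencing. Evidence is limited to an amidase in another species, so test yours. If the defect fades, report both states with passage numbers, taking the earliest as your best estimate.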